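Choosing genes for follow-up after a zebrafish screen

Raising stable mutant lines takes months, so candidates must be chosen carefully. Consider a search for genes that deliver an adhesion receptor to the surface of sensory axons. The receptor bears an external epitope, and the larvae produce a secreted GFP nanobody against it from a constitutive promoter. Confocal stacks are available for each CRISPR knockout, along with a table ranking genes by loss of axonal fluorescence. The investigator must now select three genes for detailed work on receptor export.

The ranking cannot yet identify export genes. Nanobody enters axons with the receptor, and the accumulated internal signal can outweigh the surface signal despite acidification and degradation. Endocytosis genes may therefore head the table.

With surface fluorescence S, internalization rate constant k and internal fluorescence lifetime T, the steady-state total is S(1 + kT). Abolishing uptake dims the axon unless S rises at least (1 + kT)-fold. Evidence for internal dominance is narrow and indirect, so test it in these fish. The second step matters most.

1. Fuse a red protein to the receptor's cytoplasmic tail. Red-only puncta suggest biosynthetic carriers, while dual-colored puncta indicate present or past surface exposure. Verify that green labeling requires the epitope.
2. Establish which pool dominates in control axons by comparing summed punctate and diffuse green signal. Bleach each pool of a directly tagged receptor. Membrane receptor recovers by lateral diffusion, whereas isolated vesicles recover poorly. Surface clusters can also be immobile, so check overlap with AP-2 and Rab7.
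3. Rescore every knockout for total green intensity and, separately, puncta per micron. When both decline, suspect impaired uptake first.
4. Inhibit dynamin acutely, handling controls identically, and count puncta in each axonal region. Their loss supports an endocytic origin, but their persistence does not exclude one. If they remain, verify the block, then use the two colors, endosome markers and AP-2 depletion to test their origin.
5. Inspect the red channel for low expression or retention in the cell body, and confirm that each knockout still secretes nanobody. An export defect could also affect the cells supplying the label.
6. Examine shortlisted genes using a direct tag on the endogenous receptor, since overexpression can itself alter localization.

Raise lines for genes whose loss preserves receptor expression and nanobody supply but traps receptor in red-only compartments. Confirm the surface deficit with a surface-selective readout, such as pHluorin.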